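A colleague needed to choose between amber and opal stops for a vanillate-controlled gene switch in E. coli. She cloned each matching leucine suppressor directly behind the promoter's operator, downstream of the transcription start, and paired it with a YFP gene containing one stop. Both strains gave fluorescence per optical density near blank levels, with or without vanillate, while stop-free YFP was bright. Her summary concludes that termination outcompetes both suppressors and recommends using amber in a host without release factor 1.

These readings do not justify a choice of codon or host. Both tRNAs are transcribed with the same operator on their 5′ ends, and that alone can abolish suppression. The design assumes that RNase P clears the extension, which it may not. Removing a release factor would not repair an inactive tRNA.

She should keep the operator and follow it with a hammerhead ribozyme that cuts exactly before each tRNA's first base. Each ribozyme needs a 5′ arm complementary to the start of its tRNA and a junction free of added bases. Each tRNA needs a processable trailer, followed by a terminator.

She should then rerun the induced and uninduced cultures alongside the original fusions, noncleaving ribozyme mutants and constitutive suppressors. The mutants test dependence on cleavage, and the constitutive strains validate the reporters. How broadly this rescue works is uncertain, and borrowing a native leader is wholly untested.

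With suppression restored, she can compare the codons against stop-free YFP under the same regulator. A single opal may cut leak by tens of times while keeping about a third of the output, whereas a single amber is likely to be brighter and leakier.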